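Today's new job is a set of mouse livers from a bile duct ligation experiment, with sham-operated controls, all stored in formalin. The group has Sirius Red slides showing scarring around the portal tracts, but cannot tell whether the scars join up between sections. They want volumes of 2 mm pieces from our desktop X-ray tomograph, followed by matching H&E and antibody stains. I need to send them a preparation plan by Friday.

What matters most is the material surrounding the protein. The density step is roughly 0.45 g/cm³ against wax and 1.35 against air, so a quick scan of an ordinary block could look nearly featureless.

Wax still gets the first attempt, since some labs see cells in it, although liver results are inconsistent. I'll punch a slim unstained core, scan over a weekend, correct drift and apply phase retrieval. Sections from that core will tell me what the scan missed.

Should the sinusoids and portal tracts stay indistinct, I'll switch to air. The fixed, unstained tissue goes through acetic acid, phosphate-buffered saline, ultrapure water and ethanol, then gets snap-frozen and lyophilised. I'll secure it in a dry, sealed, thin-walled holder, keeping glue out of the pores. Once scanned, it can be rehydrated and paraffin-embedded for H&E and immunostaining.

I must warn the group that 2 mm could become about 1.3 mm, leaving around 30% of the volume with the layout largely intact. Support for drying is slight and comes from human liver, so I'll inspect for cracks and test each antibody against an adjacent, routinely processed piece.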